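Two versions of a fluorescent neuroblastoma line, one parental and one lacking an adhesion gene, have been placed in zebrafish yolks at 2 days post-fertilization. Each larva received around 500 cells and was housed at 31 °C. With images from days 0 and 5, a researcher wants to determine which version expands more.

Suppose a graft multiplies by a factor G and then retains a fraction P. Its endpoint ratio is G × P. Doubling and then halving gives 1, exactly as no change does, so finding G requires intermediate measurements.

Such reversals are realistic. For one mouse melanoma model at 31 °C, G is about 1.7 at day 3, or 2.5 for tumor-repopulating cells. Abrupt loss follows at 5 to 6 days post-fertilization unless dexamethasone is given, suggesting an immune cause.

Nor must G exceed 1. Yolk can support expansion, stasis, or steady decline in cells that grow well at another site. Laboratories differ on this, so determine the shape yourself by imaging both versions daily in yolk and perivitelline space at the same temperature, recording larval age.

Total light estimates cell number, so take B as summed area × mean intensity and validate it against counted inocula. If this pilot shows a maximum, fix that day and compare G = B(peak)/B(0) and P = B(final)/B(peak). With no maximum, there is nothing to split, so compare B(final)/B(0).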